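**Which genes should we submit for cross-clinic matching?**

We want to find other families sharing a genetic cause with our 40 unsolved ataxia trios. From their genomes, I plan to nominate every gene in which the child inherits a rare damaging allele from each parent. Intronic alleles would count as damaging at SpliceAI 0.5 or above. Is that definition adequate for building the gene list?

**Best answer:** No. That threshold rejects most known pathogenic human branchpoint variants, and losing one allele removes the whole gene from your list. Severe ones can even score zero.

Run BPHunter on your quality-checked GRCh37 or GRCh38 calls, ignoring SpliceAI. Collect substitutions and deletions affecting positions −2 to 0 of branchpoints 3–100 nucleotides upstream of acceptors, with BPHunter scores of 3 upward. Prioritize whole-motif deletions and changes at 0 or −2. Where a hit completes a biallelic pair, assay its splicing against controls, and submit the gene if it missplices.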